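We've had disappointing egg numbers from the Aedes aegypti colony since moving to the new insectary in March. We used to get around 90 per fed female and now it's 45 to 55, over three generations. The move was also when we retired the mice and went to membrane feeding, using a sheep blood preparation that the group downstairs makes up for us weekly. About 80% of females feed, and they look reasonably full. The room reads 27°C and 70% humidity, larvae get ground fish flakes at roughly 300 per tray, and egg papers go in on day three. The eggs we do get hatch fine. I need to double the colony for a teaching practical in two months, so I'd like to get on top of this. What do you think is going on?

My best bet is the blood. Sheep blood often yields fewer eggs than mouse blood, and a diluted preparation would make that worse while still filling the females.

1. Ask downstairs for the exact recipe. If cells are in saline or diluted, switch to whole blood or restore the serum, because eggs depend on protein.
2. Split one cohort between their preparation, fresh whole defibrinated sheep blood and rabbit blood. Count eggs from 20 engorged females each, and adopt the winner.
3. If all are low, check wing lengths and dissect for retained eggs. Small females need more larval food or space, while retained eggs call for leaving damp papers in longer.

Even 50 eggs per female will comfortably double the colony in time. Feed twice weekly and start banking papers now.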